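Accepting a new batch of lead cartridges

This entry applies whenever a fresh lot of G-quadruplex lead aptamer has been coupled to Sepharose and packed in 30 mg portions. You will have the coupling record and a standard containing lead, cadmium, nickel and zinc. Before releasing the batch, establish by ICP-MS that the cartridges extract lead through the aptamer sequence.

1. Prepare 5 mM MgCl₂ at pH 6.0, with nothing else added. This is the critical choice. Dilute buffer or NaCl lets metals stick regardless of sequence, while potassium saline can reject competitors yet leave lead on unrelated DNA.
2. Include a poly-T cartridge, because recovery alone cannot demonstrate recognition.
3. Condition with 5 mL of medium to displace storage solution. Use solutions at 4 °C until elution, as losses without cooling are unmeasured.
4. Apply 30 ng of each metal in 1 mL of medium. Verify the pH first, because acidic standards easily shift it.
5. Wash with 5 mL of medium. Shorter washes blur the difference between cartridges.
6. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0. Let each stand for seven minutes, since lead leaves slowly.
7. Assay every fraction to locate each metal. Percentage recovery equals 100 × concentration × fraction volume / mass loaded.

Expect aptamer eluates to contain about four-fifths of the lead and under 15% of the other metals. If poly-T yields well over a tenth of the lead, extend the wash or reconsider the medium before releasing the batch.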